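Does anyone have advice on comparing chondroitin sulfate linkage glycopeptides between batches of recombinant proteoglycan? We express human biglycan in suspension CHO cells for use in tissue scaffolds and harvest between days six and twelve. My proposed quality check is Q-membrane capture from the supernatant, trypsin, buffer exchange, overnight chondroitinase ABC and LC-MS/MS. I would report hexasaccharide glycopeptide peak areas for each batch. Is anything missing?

Add a nuclease digestion before the chondroitinase. Exchange into 50 mM Tris-HCl (pH 8.0), 2 mM MgCl2 and 1 mM CaCl2, and let benzonase work for two hours at 37 °C. Follow with heat inactivation, rinse out the nucleotide fragments by ultrafiltration, and proceed to the lyase.

Your Q membrane captures host-cell nucleic acids along with biglycan. They can slow chondroitinase enough that most chains are trimmed only to octasaccharides overnight. Batches with different amounts of cell lysis could thus give different hexasaccharide areas from identical product.

Monitor the longer species too, especially in any batch already run without nuclease. Start from 993.2809 Da on serine, add 379.1115 Da for each of up to four extra disaccharides, and add 79.9568 Da per sulfate. Allow 291.0954 Da for sialic acid.

The size of the effect is not established for your process and probably depends on nucleic acid load and enzyme dose. Test a late harvest with and without benzonase, comparing the share of signal at each length, before setting acceptance limits.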